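# When a brief bath challenge fails, fix entry before dose

A bacterium that kills readily by injection can still make a poor bath challenge. In juvenile yellowtail kingfish, two-minute baths in *Photobacterium damselae* subsp. *piscicida* kill some uncut fish, but survival stays relatively high, with no consistent dose response from 10⁴ to 10⁷ colony-forming units per mL. Adjusting the concentration within that range is therefore unlikely to rescue a vaccine trial in which too few controls die.

Entry is the limiting step, because the bacterium crosses the barrier of skin and mucus poorly. After a small tail cut, the same baths give dose-dependent mortality that is high at the top concentrations.

For a kingfish trial with ethical approval:

- Anesthetize each fish, make one 1–2 mm scalpel cut on the tail, and immerse for two minutes. These conditions work in 10 g fish.
- Choose the dose by titrating in cut, unvaccinated fish from the trial cohort.
- If wounding is unacceptable, use intraperitoneal injection, which also gives dose-dependent mortality. Titrate it too, because tanks can agree poorly at low doses and a high dose can kill even vaccinated fish.

Both routes bypass the skin, so they can miss protection acting there. How well wounded immersion measures vaccine protection isn't established.

The benefit of cutting is known for one isolate in 10 g kingfish. Hour-long baths at very high doses can infect other species, and an ordinary bath is fine wherever it already produces enough disease in controls. For another host, isolate or fish size, compare small groups of cut and uncut fish in separate tanks, using the same anesthesia and your highest planned dose. If only cut fish develop enough culture-confirmed disease, entry limits your model too.

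Mixing marked groups within tanks is workable and keeps tank effects from being confused with treatment effects. In recirculating seawater, larger, uncut kingfish rarely catch the infection from injected tankmates, possibly because their skin protects them, though low exposure could also explain it. Low spread isn't established among freshly cut fish, and thin evidence suggests that injury lets fish catch the infection, which could blur comparisons between groups. If groups share tanks, include cut fish given a sterile bath and test them for the bacterium to watch for spread.

By default, for a brief bath challenge with this bacterium in small kingfish, make the tail cut first and then choose the dose.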